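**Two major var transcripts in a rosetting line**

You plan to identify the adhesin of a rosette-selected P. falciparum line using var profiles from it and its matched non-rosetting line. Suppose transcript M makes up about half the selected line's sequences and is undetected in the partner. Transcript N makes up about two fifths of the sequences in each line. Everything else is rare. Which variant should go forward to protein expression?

**Diagnosis.** M is the candidate. Choosing the exclusive transcript can go wrong when a second abundant transcript is also enriched, rising from a low level in the non-rosetting line. The exclusive variant can then stain nearly all mature infected cells while the other mediates rosetting. This is known from one culture-adapted line, and in other lines the exclusive transcript does encode an erythrocyte-binding variant.

Here N is just as common in parasites that do not rosette. It is abundant without being enriched, so only M tracks the phenotype, and ordinary confirmation of one candidate is appropriate.

**Procedure.**

1. Express the NTS-DBLα of M, the usual erythrocyte-binding region. Do this whatever its head structure, because some rosetting variants lack the classical types.

2. Raise IgG against the domain and stain live infected cells from both lines. This checks surface recognition, while the next two steps check function.

3. Incubate the protein with uninfected erythrocytes at 100 µg/ml for one hour on ice. Detect it with the domain-specific IgG by flow cytometry, running known binding and non-binding domains as controls.

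4. Titrate the IgG on the rosetting culture over 0.1–100 µg/ml for one hour at 37°C, beside irrelevant and non-immune IgG. Count the remaining rosettes. Blocking antibodies abolish them at 10–100 µg/ml.

**Reading the results.** Binding together with disruption gives the firmest assignment. If the domain binds but rosettes persist, keep M, because antibodies against a true binding domain do not block in at least one case. Binding is also your main evidence if the culture rosettes too poorly for a disruption test.

**Action.** These profiles give no reason to prepare a parallel set of reagents for N. Send M forward for expression and confirm its function as usual.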